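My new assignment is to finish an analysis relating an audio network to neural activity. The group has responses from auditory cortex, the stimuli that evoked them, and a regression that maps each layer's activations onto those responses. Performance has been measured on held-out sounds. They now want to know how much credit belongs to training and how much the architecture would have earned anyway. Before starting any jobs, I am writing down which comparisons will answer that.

The familiar move would be to shuffle the learned weights, but that can leave a network worse off than one that never learned. Although the distribution is preserved, stimulus information may be lost, perhaps through saturation. My estimate would then include harm I had caused myself.

So I will generate the control from the architecture's default initialization, over several seeds. Fixed preprocessing stays, while trained parameters and normalization statistics stay out.

I also need evidence that this control works. Its early layers should predict about as well as its own input does under the same regression and lags. A big drop would send me looking for silent or saturated units.

My answer will be trained minus default-initialized, shown with a spectrogram baseline chosen on validation data, trying at least log-mel and a cochleagram. If the input is a waveform, I should expect a larger benefit and accept that the control may miss that baseline.

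Support for the shuffling penalty is still limited. I can score both controls, and if they tie, the choice changes nothing here.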